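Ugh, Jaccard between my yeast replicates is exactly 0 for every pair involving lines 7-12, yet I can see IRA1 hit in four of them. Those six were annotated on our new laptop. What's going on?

Your script is probably getting empty gene sets for lines 7-12. A naming difference alone would still leave those four IRA1 lines matching each other. Print the sets for one old and one new line just before the Jaccard step, using repr() in Python or dput() in R.

1. If the new set is empty, a different annotation version probably changed the columns, effect labels or names (IRA1 versus YBR140C), so a filter or join drops everything.
2. If entries carry sample or variant suffixes, strip them to the gene ID.
3. If they look right, check for hidden carriage returns and mismatched sample names whose missing results become zeros.

The safest fix is to reannotate all twelve together with one tool version and database, then compare systematic ORF names.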